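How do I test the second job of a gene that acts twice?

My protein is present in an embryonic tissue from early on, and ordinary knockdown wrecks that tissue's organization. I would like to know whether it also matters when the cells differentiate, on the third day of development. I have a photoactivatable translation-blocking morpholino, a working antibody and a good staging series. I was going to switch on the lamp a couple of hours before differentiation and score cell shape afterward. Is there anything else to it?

Plan on switching the lamp on nearly a day ahead. After irradiation, the morpholino must come free and bind its message, and then the protein already made must disappear. A two-hour head start can leave enough for normal differentiation, which would make a necessary gene look dispensable.

Begin with uncaging time = event onset − 22 hours. For zebrafish photoreceptors, which start differentiating around 52 hours post fertilization, this means irradiating at about 30 hours. Do so even if it falls within the early stage you hope to spare, since residual protein probably covers that stage for some time.

Next, try leads of 28, 22, 16 and 10 hours. Use the shortest one that gives a robust late defect with normal tissue organization. Keep injected siblings unirradiated to detect leakage, and verify that the cells still differentiate.

The starting figure rests on limited experience with polarity genes, and an unstable protein may need far less. Use your antibody at event onset before believing any negative result. If you can only intervene late, inhibit the protein directly.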